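Four days after a mouse heart attack, most fibroblasts containing the activation protein αSMA show no signal from its fluorescent reporter, probably because the reporter lags. Days later, the two agree well. A tool validated in one state can miss much of its target in another.

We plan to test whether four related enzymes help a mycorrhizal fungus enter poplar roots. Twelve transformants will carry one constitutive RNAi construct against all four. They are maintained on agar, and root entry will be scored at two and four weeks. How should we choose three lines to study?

These lines will be used in a different state from the one easiest to sample, and anything left active there can hide an effect. Agar is our convenient late harvest, and colonized root our early one. Escaping genes could make the family look dispensable.

In some fungal pathogens, genes silenced in culture escape in the host or exceed wild type. For a mutualist this is only a suspicion, which screening in roots should settle.

1. Inoculate roots with the candidates, wild type and empty vector, in at least three biological replicates.
2. Harvest at both scoring times.
3. Measure each target against fungus-specific references and same-age wild type.
4. Choose lines by their knockdown of every gene in roots.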